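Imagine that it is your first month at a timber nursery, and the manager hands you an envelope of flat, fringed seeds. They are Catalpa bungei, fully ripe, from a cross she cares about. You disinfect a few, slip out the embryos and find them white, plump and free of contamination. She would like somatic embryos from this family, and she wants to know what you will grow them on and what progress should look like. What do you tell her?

Tell her to look for firm green lumps. That may surprise you, because you have learned to apply 2,4-D with hardly any cytokinin and wait for crumbly yellow callus. Do that to these embryos and you can expect brown callus that dies after you move it. Here, cytokinin has to lead.

So your first medium is full-strength MS with 1.5 milligrams per litre of benzyladenine, or BA, and 0.2 of the auxin NAA. Add 3% sucrose and 0.3% Phytagel, with the pH at 5.6 to 5.8. Lay the embryos down whole and keep them dark at 25 degrees. When the cotyledons, hypocotyl and plumule come out, cut them apart and grow them on that same medium. Score on day 20, and refresh every three weeks. Upwards of half should give green callus. Going to 2.0 of BA mostly buys you extra browning.

You will see no embryos yet. Please keep that green, compact tissue anyway! Put it on DKW with BA at 2.0, zeatin at 1.0 and NAA at 0.1, all in milligrams per litre. Give it sixteen-hour days at about 50 micromoles per square metre per second, and close to half should go yellow-green.

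Now, it looks happy on DKW, but it needs MS again to become embryogenic. Use one-and-a-half strength, or ordinary strength if you prefer, with BA at 1.5, zeatin at 0.2 and NAA at 0.1. Twenty days on, hope for one success in six. Multiply those fractions and you have around four per hundred explants.

Will her family behave this way? The evidence covers only one genotype, so check. Start three replicates of about 27 explants at each of 1.0, 1.5 and 2.0 BA. Count green, yellow and brown apart, or doomed tissue will flatter your totals. Favour plenty of green with little brown, and follow it until you see embryos.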